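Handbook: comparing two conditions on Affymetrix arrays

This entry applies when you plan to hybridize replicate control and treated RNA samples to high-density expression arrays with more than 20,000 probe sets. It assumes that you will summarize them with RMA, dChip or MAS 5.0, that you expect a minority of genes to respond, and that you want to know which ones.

1. Before testing, plot the difference between group means of log2 expression against their average. RMA and dChip can leave intensity-dependent bends, MAS 5.0 leaves stronger ones, and ordinary scatter plots show them poorly.
2. For each array's log2 values x, plot M = x − r against A = (x + r)/2, where r is the probe set's mean across arrays, trimmed 25% at each end. Bends that differ among arrays inflate variance, causing missed and false hits.
3. If trends bend, remove controls and keep about 5,000 probe sets whose within-array ranks vary least across arrays. Using 500 or fewer gives erratic curves.
4. On this shared set, fit each array's lowess curve f(A) to M with span 0.25. Replace all values with x − f(A). This flattens the skew while tolerating unequal up- and down-regulation.
5. Compare replicate variance, known positives and hits before and after, since correction can add genes or remove most of a list lacking a fold-change cutoff. Check important differences by externally standardized qPCR.
6. Test corrected values if the plots bent, and the originals otherwise.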